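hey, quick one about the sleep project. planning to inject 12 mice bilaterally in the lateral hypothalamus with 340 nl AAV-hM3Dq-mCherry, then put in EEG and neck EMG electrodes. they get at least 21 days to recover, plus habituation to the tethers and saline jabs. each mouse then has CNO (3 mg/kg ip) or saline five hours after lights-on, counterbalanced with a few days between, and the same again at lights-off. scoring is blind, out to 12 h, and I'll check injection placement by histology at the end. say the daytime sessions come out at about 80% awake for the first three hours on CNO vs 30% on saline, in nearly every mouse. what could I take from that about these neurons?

I'm thinking first about what EEG and EMG register: wakefulness, whatever its cause. The jab wakes mice briefly, but saline covers that, and 80% versus 30% over three hours is about 90 extra minutes awake.

What would I see if the receptor did nothing? CNO partly converts to clozapine and can affect sleep by itself, which your saline sessions can't reveal. At 3 mg/kg, though, I'd expect modest changes in REM, sleep bout structure and EEG power, leaning towards sedation. An extra hour and a half awake in nearly every mouse is too large and in the wrong direction. I'd want receptor-free mice given CNO before interpreting subtler changes.

I also wonder which cells are responsible. You mention no cell-type restriction, and 340 nl can reach neighbours such as the zona incerta, so I'd map the mCherry spread and check that well-confined injections give the full effect.

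With that histology, I'd conclude that activating the transduced lateral hypothalamic neurons is sufficient to drive sustained wakefulness during the normal sleep period. It wouldn't tell me which cell type does it, or whether these neurons are needed for normal waking, which would take an inhibition experiment.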